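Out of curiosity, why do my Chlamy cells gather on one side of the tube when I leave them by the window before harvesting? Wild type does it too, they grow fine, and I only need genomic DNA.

That's phototaxis, and it is normal behavior for healthy, swimming Chlamydomonas. Each cell has an eyespot, where light-sensitive channelrhodopsins sit over a reflective layer of pigment that shields them from behind. Because the cell rotates as it swims, light from one side produces a pulsing signal, and the cell adjusts the beat of its two flagella to steer.

They generally swim toward moderate light and away from very bright light, so you may find them on the window side on a dull day and the far side in full sun. The preference also varies with strain and time of day. If you'd like to watch it happen, turn the tube halfway around, and the green patch should start moving back within minutes.

It has no effect on your genomic DNA, so harvest as usual. Just swirl the tube before taking an aliquot or a cell count so that the sample is representative. About five minutes at 2,000 to 3,000 × g will pellet them, and it helps to pour off the medium promptly, before they start swimming out of the pellet.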